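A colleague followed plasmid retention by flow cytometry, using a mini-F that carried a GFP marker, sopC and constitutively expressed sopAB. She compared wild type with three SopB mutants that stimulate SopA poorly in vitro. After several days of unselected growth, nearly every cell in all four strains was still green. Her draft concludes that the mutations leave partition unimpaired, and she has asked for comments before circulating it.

Most people would first count more cells or passage for longer. That improves precision, but the genes still sit beside their centromere, where substantial defects can stay hidden even under a constitutive promoter.

She should also move each whole operon to a compatible low-copy vector, leaving sopC on a GFP plasmid without partition genes or a killing system. After tuning expression until wild type fully stabilizes that plasmid, she should select only for the supply vector and sample early and often. Loss per generation is L = 1 − (Fₙ/F₀)^(1/n), with F the green fraction and n the generations elapsed. Because GFP lingers after loss, some samples should be checked by plating.

Barely visible differences may grow to hundreds of fold, although this rests on few alleles. She should report ratios to wild type beside the empty-vector ceiling, and check protein levels, copy number, DNA and partner binding, and self-association.

Both layouts belong in the draft. The original shows what her construct tolerates, while the new one ranks the mutants without estimating natural loss.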